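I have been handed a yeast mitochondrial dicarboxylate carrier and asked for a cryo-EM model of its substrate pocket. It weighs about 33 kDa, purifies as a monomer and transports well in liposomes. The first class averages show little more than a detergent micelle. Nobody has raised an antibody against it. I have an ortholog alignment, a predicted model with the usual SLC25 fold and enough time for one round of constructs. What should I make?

I need something to align on, and it must hold still relative to the pocket. My reflex is BRIL plus its Fab, but even junctions predicted to be helical can bend and smear the carrier.

Does a relative have a binder I could borrow? Uncoupling protein 1 has a published nanobody against its loop between helices 4 and 5. If my equivalent loop is similar in length, poorly conserved and tolerant of mutation, I can transplant that epitope.

I will superpose the structures and swap the whole segment, about 20 residues, crossing over where the backbones agree, in helical register and without linkers. I must also copy nearby residues that support the loop or touch the nanobody.

For mass, I will give the nanobody the Fab-contacting framework residues of TC-Nb4, add the universal Fab NabFab and its elbow-stiffening nanobody, and confirm that all four coelute.

Transfer across this family is untested, so I will compare expression and transport with wild type and look for side chains in the carrier's own helices. The borrowed loop cannot be interpreted as native.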